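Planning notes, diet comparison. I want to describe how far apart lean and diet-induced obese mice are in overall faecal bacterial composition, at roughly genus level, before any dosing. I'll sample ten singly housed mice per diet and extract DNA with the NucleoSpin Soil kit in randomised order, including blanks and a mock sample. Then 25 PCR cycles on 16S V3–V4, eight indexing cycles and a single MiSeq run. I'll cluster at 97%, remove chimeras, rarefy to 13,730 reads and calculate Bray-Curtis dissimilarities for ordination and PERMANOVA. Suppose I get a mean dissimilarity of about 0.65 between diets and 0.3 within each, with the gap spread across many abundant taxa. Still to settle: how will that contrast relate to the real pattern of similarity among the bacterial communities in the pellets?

The reads are an imperfect census of each pellet. V3–V4 primers amplify some taxa better than others, 16S copy number varies, and 97% clusters merge close relatives. Could that create or seriously distort a contrast of this size?

These biases belong mostly to the taxon and the protocol, so a given organism is over- or under-counted by roughly the same factor in every sample. They do not cancel exactly in Bray-Curtis, because they change how much weight each taxon carries, and the numerical values could move somewhat with different primers. They will not, however, make two sets of similar communities separate by diet. Randomised extraction and a single sequencing run also keep processing from lining up with the groups.

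For bias to change the overall picture, the gap would need to rest on one or two badly over-counted taxa, or the primers would need to miss a large part of the community. Here the gap is spread across many abundant taxa, V3–V4 covers the dominant mouse gut groups well, and the mock sample will reveal any gross skew. Limited resolution mainly hides species and strain differences, which are finer than the genus-level description I want. A depth of 13,730 reads is ample for a measure driven by abundant organisms.

The measured contrast should therefore be a good reflection of the real pattern. I expect two clearly separated clusters in the ordination and a strong diet effect in PERMANOVA. With 0.65 and 0.3 taken as approximate values, I can conclude that lean and obese mice have substantially different faecal bacterial communities, and that mice on the same diet resemble one another much more than they resemble mice on the other.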